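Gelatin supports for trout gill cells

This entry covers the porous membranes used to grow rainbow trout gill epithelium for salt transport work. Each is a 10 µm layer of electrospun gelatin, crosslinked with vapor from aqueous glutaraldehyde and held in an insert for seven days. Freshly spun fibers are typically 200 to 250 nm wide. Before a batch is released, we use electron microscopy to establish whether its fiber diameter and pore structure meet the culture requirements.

Most people first tape bare gelatin to a frame, then dilute the glutaraldehyde if the fibers merge. The frame does nothing about the humidity that causes merging, and mildly crosslinked gelatin dissolves within about a day. Use a disposable underlayer of polyvinylpyrrolidone (PVP) instead.

1. Electrospin a PVP mat about 175 µm deep, starting from 10% w/v of the 1.3 MDa polymer in ethanol, 5 mL/h, 10 kV, about 20% relative humidity and 30 °C. This is the key step, because the thick mat apparently soaks up moisture that would otherwise swell the gelatin.
2. Deposit the gelatin straight onto it, using a volume calibrated to give 10 µm. Store it desiccated, since both polymers absorb water.
3. Seal the unseparated layers above 25% glutaraldehyde for 90 minutes at room temperature, inside a fume hood. Shorter treatments may not last the week.
4. Image both sides of an offcut and compare about 100 gelatin fibers with untreated ones. Accept distinct, unthickened fibers on top. A film underneath is expected, because PVP collapses without engulfing the gelatin.
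5. Secure the dry stack in its insert, gelatin toward the cells, without flexing the brittle backing. Do this before any contact with water or ethanol, since either removes the support.
6. Soak away the PVP to open the underside. Quench leftover aldehyde with 2 M glycine for four hours to protect the cells, give two buffered saline washes, and equilibrate in medium.
7. If stiffness is needed, test the wet, PVP-free membrane. The dry stack can read ten thousand times too stiff, or more.

The protective effect has little direct evidence behind it. When setting up, process a gelatin-only mat of equal area in the same chamber volume to see what the backing contributes.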